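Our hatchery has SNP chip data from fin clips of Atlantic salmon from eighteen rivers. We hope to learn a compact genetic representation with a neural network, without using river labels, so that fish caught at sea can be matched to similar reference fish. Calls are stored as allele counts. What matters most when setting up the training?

The biggest choice is how you corrupt the two versions of each fish that the network learns to match. Introduce unmarked one-allele changes: 0→1, 2→1, and 1→0 or 2 at even odds. Sample the per-marker probability afresh for every version, uniformly up to 0.99, and apply any masking last. Relying solely on missing calls can roughly quadruple assignment errors, and raising missingness does not close the gap. Rivers may differ only subtly, and the benefit there is uncertain, so test with and without flips on known-origin salmon excluded from training.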